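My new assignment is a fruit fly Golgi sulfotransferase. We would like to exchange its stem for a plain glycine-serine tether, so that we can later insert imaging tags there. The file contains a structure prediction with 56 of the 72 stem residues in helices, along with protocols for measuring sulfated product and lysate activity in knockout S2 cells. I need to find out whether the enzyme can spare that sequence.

More than three quarters of this stem is helical, so it is compact for its residue count. At 1.5 Å per helical residue and 3.5 Å for the rest, it reaches about 140 Å at most. A flexible 72-residue tether could reach about 250 Å. If I made only that one and it failed, I might blame the missing sequence when the tether was just too long. A minimal tether risks the opposite error.

For an intermediate, I calculate (1.5 × 56 ÷ 3.5) + 16 = 40 residues. That is an unvalidated estimate that ignores coiling, so I'll order 4, 40 and 72 together, with 40 as my favorite.

Each goes into the knockout cells in parallel with wild type, and I'll compare sulfated product and activity per amount of enzyme. The top performer settles the question. A single complete rescue means the enzyme can work without its stem sequence in this setup, whatever the other two do. Without one, I'll explore lengths close to the winner. Before we rely on it for imaging, I'll also check localization, stability and assembly.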